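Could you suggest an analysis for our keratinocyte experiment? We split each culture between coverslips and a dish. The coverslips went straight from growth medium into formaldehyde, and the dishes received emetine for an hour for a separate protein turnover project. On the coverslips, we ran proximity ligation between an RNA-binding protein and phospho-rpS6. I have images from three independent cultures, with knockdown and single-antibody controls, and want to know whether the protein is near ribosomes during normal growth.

You can use a standard comparison against your negative controls. Pretreatment matters when the imaged cells have had emetine or strong, prolonged cycloheximide while alive. Those treatments can lower a regulator's signal with phospho-rpS6, alongside eIF2α phosphorylation that indicates initiation arrest. Your emetine went only into the separate dishes, so it cannot have affected the coverslips. Fixation alone can capture the association.

1. Outline the cells and count dots with identical settings across all images, preferably with the sample labels hidden.
2. Check that the single-antibody controls are nearly blank and that the knockdown depleted the protein.
3. For each culture, subtract the mean knockdown count per cell from the mean experimental count.
4. Plot the three differences with their mean and spread, treating each culture as one replicate.

A consistent excess over background supports proximity to ribosomes carrying phospho-rpS6 during normal growth, although it does not prove direct contact. You need no drug correction or inhibitor titration, and there is no reason to repeat the experiment with a stabilizer.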